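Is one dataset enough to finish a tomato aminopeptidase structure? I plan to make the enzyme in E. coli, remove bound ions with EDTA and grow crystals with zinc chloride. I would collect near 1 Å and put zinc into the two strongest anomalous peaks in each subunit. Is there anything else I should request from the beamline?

Request X-ray fluorescence spectra of your crystal and a blank loop, excited at 0.98 Å. Similarly prepared T. brucei acidic leucine aminopeptidase can hold what is most likely manganese, which also gives anomalous peaks, so check your tomato enzyme.

If zinc alone appears and exceeds the blank, model it at strong peaks with suitable geometry. Otherwise, compare anomalous maps from one crystal at 0.98 and 1.305 Å. Zinc drops to roughly a fifth at the longer wavelength, whereas manganese and several other metals rise. Build the element that both maps and spectrum support.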